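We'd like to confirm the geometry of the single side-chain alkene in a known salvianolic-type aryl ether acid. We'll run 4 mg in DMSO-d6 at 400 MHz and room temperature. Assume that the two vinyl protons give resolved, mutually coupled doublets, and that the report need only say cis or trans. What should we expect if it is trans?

With this sort of compound, I first ask whether the conclusion depends on seeing every proton. Some aromatic and oxymethine lines can sink into the baseline in DMSO-d6, perhaps through conformational exchange. That misleads anyone who takes a missing signal for a substituent, which is why ring assignments can need a D2O recount and warm spectra.

Your sample may well have hidden protons, but your answer comes from the splitting of two that you can see. Broadening elsewhere can't change that coupling. Expect about 16 Hz in both doublets for trans, against roughly 12 Hz for cis. Run the ordinary spectrum, measure the splitting and report the geometry.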